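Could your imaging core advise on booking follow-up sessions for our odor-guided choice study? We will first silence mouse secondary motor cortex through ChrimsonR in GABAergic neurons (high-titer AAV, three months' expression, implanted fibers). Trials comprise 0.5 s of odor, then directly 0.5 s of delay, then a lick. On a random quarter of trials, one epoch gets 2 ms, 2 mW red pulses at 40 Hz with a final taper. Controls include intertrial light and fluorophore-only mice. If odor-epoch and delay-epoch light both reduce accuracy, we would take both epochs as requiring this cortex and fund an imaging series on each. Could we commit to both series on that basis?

The inference depends on each light period silencing only its own epoch, so I am checking what else could lower accuracy. Heating should be small at 2 mW and an 8% duty cycle. Mice can see red light, but your fluorophore-only animals address that distraction. The taper should reduce rebound, and random interleaving protects against drift across the session.

The two conditions differ in what follows them, though. Odor light ends exactly as the delay begins, so any lingering suppression lands in the other epoch you are testing. ChrimsonR normally closes within tens of milliseconds, which sounds safe, but channel closure is not the same as cortical recovery. After three months of high-titer expression, even a small residual current could keep interneurons depolarized, and a train of synchronous firing can leave slow inhibition behind. Suppression lasting a few hundred milliseconds would cover much of your delay. I cannot say that it happens in your preparation, but it is a credible risk, and tapering the light does not establish recovery.

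If it does happen, a cortex needed only during the delay would produce both deficits. Fluorophore-only mice cannot reveal this because they have no opsin. Intertrial light would be informative only if it ended immediately before the odor, and even then a null result could simply mean that the odor period is dispensable.

I would not commit to both series on that result. Fund the delay series if its deficit appears, recognizing that suppression could also extend into lick initiation. Hold the odor booking until you have recorded spiking in a few mice at the same expression age with the exact pulse train. If firing recovers within a few tens of milliseconds of light offset, the second series is justified.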